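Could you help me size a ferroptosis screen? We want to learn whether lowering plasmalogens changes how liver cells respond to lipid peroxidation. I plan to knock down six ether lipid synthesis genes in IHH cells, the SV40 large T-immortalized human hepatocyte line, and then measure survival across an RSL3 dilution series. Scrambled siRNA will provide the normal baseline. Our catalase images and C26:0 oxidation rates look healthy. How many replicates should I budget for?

Change the cells before budgeting replicates. IHH lacks PEX7, the receptor that imports PTS2 proteins such as alkyl-DHAP synthase, so assume your baseline is already plasmalogen-deficient. Knockdowns could then misleadingly appear to do nothing. Catalase staining and C26:0 oxidation both miss this defect.

Run a pilot in control skin fibroblasts and calculate replicates from its variance. If liver origin is essential, first measure HepG2 beside those fibroblasts, dividing C16:0 dimethylacetal by C16:0 methyl ester, because HepG2 plasmalogens can also be very low. To check your IHH stock, look for diffuse thiolase alongside punctate catalase.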